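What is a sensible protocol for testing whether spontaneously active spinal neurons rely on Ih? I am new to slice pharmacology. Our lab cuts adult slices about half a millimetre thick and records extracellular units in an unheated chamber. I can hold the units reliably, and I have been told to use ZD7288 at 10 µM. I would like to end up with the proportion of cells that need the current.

Plan to apply ZD7288 for 90 minutes and measure in the last five. This choice matters most, because in slices like yours the drug may take 70–90 minutes to approach full block, probably in part because it penetrates slowly. If you copy a 10–20 minute application from work on thinner, warmer tissue, cells will keep firing on their remaining Ih and your proportion will come out too low. Even an hour may be too short.

Begin with ten minutes of stable baseline. Then wash in 5 µM NBQX plus 20 µM picrotoxin for half an hour, and take your control rate from the closing five minutes. Expect most irregular units to quieten, since they are largely driven by other neurons. Now add ZD7288 to that same solution and continue until the recording is 130 minutes old. Your test window is minutes 125–130.

A unit is inhibited if its rate has dropped by at least 80% from control. Calculate your proportion among units that survived synaptic blockade, and treat regular ones as their own group. A unit is regular when the standard deviation of its intervals is less than half their mean, using burst onsets if it bursts.

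Interleave vehicle recordings of the same length, and watch waveforms so that a drifting unit is not scored as silenced. Word your conclusion cautiously, as lengthy ZD7288 treatment can affect transmitter release and other channels.

The evidence for the exact duration is sparse, so borrow a patch rig if possible. In a few cells at your depth, temperature and flow, step from about −60 to −130 mV for 1.5 seconds and follow steady-state minus instantaneous current during the drug. Adopt the time at which 1 − I(t)/I(baseline) plateaus close to one. Steady spiking cannot give you that information. Repeat the check if you change thickness, temperature, depth or concentration.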